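A reference promoter is meant to put bacterial gene activity on a common scale. However, the regulator LuxR, together with its inducer, can repress a standard reference by an unknown mechanism. Every promoter divided by it then looks too strong.

A free DNA-cutting enzyme serves as the yardstick for yeast binding maps, made with the same enzyme tethered to a protein. When a mutation increases the free enzyme's activity, binding looks too weak. In each case, the condition studied alters the yardstick.

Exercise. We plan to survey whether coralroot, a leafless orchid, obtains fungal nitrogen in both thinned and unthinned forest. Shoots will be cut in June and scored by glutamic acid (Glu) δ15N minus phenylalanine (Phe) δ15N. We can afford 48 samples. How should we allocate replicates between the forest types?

Solution. This score has a yardstick too, and replication cannot remove a bias in it. Phe corresponds to the reference promoter and the free enzyme. Like the enzyme signal, it rises: by 11–20‰ over the fungus in the few mycoheterotrophs examined, while Glu barely moves. Spending everything on orchids could yield a precise but false picture of autotrophy in both forests.

Budget for outside references. One workable allocation is four 2 × 2 m plots per forest type, each supplying one young shoot, four autotrophs and one fungal sample. Treat plots as replicates and analyse each amino acid separately. Test whether both are enriched over the autotrophs, and whether Phe is the more enriched over the fungus.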